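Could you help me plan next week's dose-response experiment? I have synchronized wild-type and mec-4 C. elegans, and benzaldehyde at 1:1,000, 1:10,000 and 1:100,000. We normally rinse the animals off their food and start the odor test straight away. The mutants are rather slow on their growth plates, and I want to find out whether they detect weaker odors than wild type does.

Most people would simply run longer and disregard worms at the origin. Neither restores the fresh gradient that rinsed mec-4 animals miss while clumped for about 15 minutes.

Instead, plate both genotypes and hold back the benzaldehyde for 15 minutes. Once they have scattered, apply odorant and solvent, followed 5 minutes later by azide at both spots. Give every plate an identical run exceeding 2 hours. Score only trapped worms, as (odor − solvent) / (odor + solvent).

These timings reflect experience with one allele, so watch yours and lengthen everyone's wait if necessary.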